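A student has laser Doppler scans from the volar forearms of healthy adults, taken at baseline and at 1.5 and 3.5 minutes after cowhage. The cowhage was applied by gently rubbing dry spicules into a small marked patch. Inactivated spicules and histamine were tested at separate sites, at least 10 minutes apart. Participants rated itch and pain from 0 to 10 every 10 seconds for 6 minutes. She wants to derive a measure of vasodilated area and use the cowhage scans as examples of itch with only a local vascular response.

The usual approach treats cowhage as a source of itch without widespread flare, and its flaw is that this depends on delivery. When extract is injected, the vasodilated area grows roughly tenfold, probably because the fluid reaches deeper mechano-insensitive C-fibres. An injection experiment would call for β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL. This student used dry spicules, so that problem does not arise and she can proceed as usual.

Her measure follows from how the images form.

1. Each pixel records resting perfusion, noise and any evoked increase. Subtracting the baseline image B from the aligned later image P leaves D(t) = P(t) − B, which contains the increase and noise.
2. Unstimulated skin shows how large D becomes through noise alone. She sets a limit T from that variation, for example two standard deviations above its mean, and applies the same rule to every site.
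3. Let N(t) be the number of pixels with D(t) > T. If each covers an area a, the vasodilated area is A(t) = N(t) × a.
4. Responses peak at different times, so she takes Amax = max[A(1.5 min), A(3.5 min)].
5. Spicules excite mainly superficial mechanosensitive endings, which produce little spread, so Amax should be around a square centimetre. Histamine recruits the mechano-insensitive fibres, whose branches dilate vessels over a much wider region.
6. She therefore starts with about 1 cm² as the boundary for widespread flare. This figure rests on limited evidence and local responses can slightly exceed it, so she checks it against her inactivated-spicule and histamine sites.
7. Finally, she reads peak itch and pain separately, and reviews any trial with spreading vasodilation or peak itch below 1.

The cowhage scans that pass these routine checks can be labelled as itch without widespread flare. She has no reason to change the stimulus or repeat the sessions.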